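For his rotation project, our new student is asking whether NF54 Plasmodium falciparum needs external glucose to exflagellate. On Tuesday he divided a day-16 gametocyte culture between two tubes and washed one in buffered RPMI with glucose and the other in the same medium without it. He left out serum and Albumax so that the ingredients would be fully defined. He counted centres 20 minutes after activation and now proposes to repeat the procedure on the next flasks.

My main request is that he put a trace of serum back. Leaving it out does remove a glucose source, but it also makes the glucose-fed control unpredictable from one experiment to the next. However good Tuesday's counts look, one run cannot expose that problem.

Both media should contain 0.1% human serum, from the first wash through activation. Serum holds roughly 5 mM glucose, so this dilution leaves 5 µM, about a twentieth of what half-maximal exflagellation requires. The customary 10% would leave 500 µM and conceal the dependence altogether.

He should use three quick, equally timed washes at 37°C, with either no added glucose or 2 g/L, and then activate with 100 µM xanthurenic acid at room temperature. Each count should be divided by that of the same culture in glucose and 10% serum.

Support for 0.1% is limited, and our serum pool may behave differently. I would therefore spend the next three independent cultures on a serum series from 10% through 0.1% to zero, keeping a level that reliably gives full activity with glucose and none without.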